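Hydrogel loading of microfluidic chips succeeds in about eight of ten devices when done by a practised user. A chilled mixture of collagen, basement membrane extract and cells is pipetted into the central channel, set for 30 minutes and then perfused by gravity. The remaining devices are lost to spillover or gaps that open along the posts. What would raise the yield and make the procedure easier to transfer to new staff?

The biggest gain should come from making filling independent of hand pressure. Spillover usually reflects excess pressure, while gaps reflect weak adhesion, drying or contraction.

1. Fix the loading volume at just enough to fill the channel. Dispense over about 10 seconds with a P10 or P20, never passing the first stop. An electronic pipette on low speed transfers best between users.

2. Standardise the surface. For plasma-bonded PDMS, bake at 80°C for at least 24 hours to restore the hydrophobicity that pins gel between posts.

3. Anchor the gel with 1 mg/mL poly-D-lysine, applied after bonding and rinsed out before that bake. Try polydopamine if gaps persist.

4. Keep the mix on ice in small aliquots and load within 10 minutes, because rising viscosity demands more pressure.

5. Set in a prewarmed humid box. Then fill both side channels gently with warm medium and start with a head of only a few millimetres.

6. Train staff with dyed gel and a short video until they fill nine of ten chips.

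Log when each failure appears. Gaps present after setting suggest drying or underfilling, whereas gaps after a day or two suggest contraction, which calls for fewer cells or more collagen. If spillover persists, inspect the posts for defects, then consider narrower post spacing or commercial phaseguide chips.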